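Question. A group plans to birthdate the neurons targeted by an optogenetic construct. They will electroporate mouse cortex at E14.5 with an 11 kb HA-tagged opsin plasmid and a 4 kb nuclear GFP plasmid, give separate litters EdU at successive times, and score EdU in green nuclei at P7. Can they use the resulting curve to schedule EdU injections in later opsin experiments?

Model answer. The molecule being scored is much shorter than the molecule of interest, and both enter under an electric field. A porous barrier holds back long molecules more, so the two may reach different populations.

Here the barrier is probably the progenitor zone, with GFP penetrating to older cells already departing. The green curve will include early neurons without opsin, so injections based on it risk coming too soon.

Although dilution would suggest otherwise, the larger plasmid is biased toward later-born, superficial neurons, while the smaller also marks deeper, earlier ones. The group should lengthen the reporter to about 11 kb, confirm similar supercoiling by running both uncut, and check by HA staining that the labels coincide at all depths. Equalising copy numbers alone won't work. They should then schedule from the matched pair's curve.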